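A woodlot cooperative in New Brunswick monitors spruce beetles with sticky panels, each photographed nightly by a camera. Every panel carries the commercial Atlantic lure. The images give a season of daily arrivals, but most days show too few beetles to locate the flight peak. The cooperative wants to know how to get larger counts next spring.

Expected arrivals equal beetles passing × probability of approaching × probability of sticking. The lure controls approach, which depends on the signal local beetles use. A regional label cannot guarantee that match.

Therefore, build blends from local emissions and test omitting the classic ingredient. Here that means MCOL, seudenol and spruce terpenes, without frontalin. Expect roughly four to ten times the frontalin-based Atlantic lure's catch, though evidence is limited. To check on panels, randomize both lures and the local blend plus frontalin within blocks, keeping terpenes constant. Catch ratios then estimate relative attraction.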